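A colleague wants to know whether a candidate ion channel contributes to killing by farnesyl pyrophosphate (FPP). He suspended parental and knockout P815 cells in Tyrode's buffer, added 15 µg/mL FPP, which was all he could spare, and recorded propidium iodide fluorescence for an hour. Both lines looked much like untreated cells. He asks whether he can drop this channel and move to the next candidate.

The parental cells never died, and their modest FPP dose went into calcium-containing buffer, where it can precipitate. These traces cannot rule out the channel. Tyrode's generally calls for at least twice that dose. To stay within budget, wash both lines free of calcium, give FPP in saline for 10 minutes, and only then add the required CaCl₂ to 2 mM. Titrate until parental cells respond reliably, probably at 12–30 µg/mL, before judging the knockout. Precipitation is only a likely explanation, so inspect the wells and try both orders in saline.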